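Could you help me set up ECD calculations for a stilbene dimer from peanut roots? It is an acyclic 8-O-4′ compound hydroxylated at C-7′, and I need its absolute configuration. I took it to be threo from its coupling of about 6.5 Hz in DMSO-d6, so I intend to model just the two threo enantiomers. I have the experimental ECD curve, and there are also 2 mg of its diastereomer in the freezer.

Thaw that second sample first, because you may be modeling the wrong diastereomer. Erythro gives virtually the same coupling in DMSO-d6. Neither ROE measurements nor making a 7′-ether will resolve the ambiguity.

Measure both compounds' C-7′ and C-8′ shifts under the same conditions. Threo should be higher at both positions by around 0.5–1 ppm. Because the margin is small and precedent is sparse, cross-check in acetone-d6, where threo couples near 7 Hz and erythro about 1 Hz lower. If the answers match, calculate ECD for that diastereomer. Otherwise, model both and report the configuration as tentative.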